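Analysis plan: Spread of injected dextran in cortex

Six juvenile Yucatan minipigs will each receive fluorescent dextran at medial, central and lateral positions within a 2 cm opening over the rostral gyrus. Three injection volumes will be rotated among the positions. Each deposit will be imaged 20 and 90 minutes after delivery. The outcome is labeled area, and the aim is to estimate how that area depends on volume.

All three positions will be retained and analyzed alike. Medial placement is needed when young pigs grow for weeks or months before imaging, allowing the remodeling skull to cover lateral cortex. Our last image is taken at 90 minutes, so no offset or search beneath the rim is warranted.

We will measure area using one fixed threshold above background. A mixed model will include volume, time and position as fixed effects, with deposits nested within animals as random effects. Absent deposits will be checked against the injection log for delivery failure.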